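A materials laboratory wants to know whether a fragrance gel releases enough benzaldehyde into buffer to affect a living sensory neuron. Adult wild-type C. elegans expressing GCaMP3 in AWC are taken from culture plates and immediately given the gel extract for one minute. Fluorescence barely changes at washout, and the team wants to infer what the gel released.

Model the washout signal as ΔF/F₀ ≈ g × R(c) + noise, where R(c) is the starved response at concentration c and g represents feeding state. Inferring c requires g to be appreciably positive. Straight from food, however, g can be effectively zero, so even abundant benzaldehyde gives a flat average.

It follows that the worms need time on food-free plates first. Reports of this dependence are mixed, so check a benzaldehyde standard in fed animals and after several deprivation times. Then compare extract, standard and buffer at the shortest reliably responsive interval.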